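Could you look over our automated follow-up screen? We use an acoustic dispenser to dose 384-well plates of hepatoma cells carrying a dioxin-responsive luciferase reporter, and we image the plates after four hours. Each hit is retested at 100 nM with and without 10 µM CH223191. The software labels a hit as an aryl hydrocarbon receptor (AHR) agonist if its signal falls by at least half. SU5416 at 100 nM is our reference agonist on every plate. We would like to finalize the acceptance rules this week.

Your reference agonist is one that CH223191 blocks poorly. Expect SU5416 plus antagonist to read close to SU5416 alone, despite the hundredfold excess. It is a true AHR agonist, yet your software would probably reject it, along with any hits that behave similarly.

First, make 1 nM TCDD, with and without antagonist, the control for blockade. Troubleshoot plates on which it is not inhibited.

Second, check SU5416 on a pilot plate, because the evidence for its resistance is slim and not all labs agree.

Third, replace the single-dose retest with calibration of each hit. Titrate the antagonist at a fixed agonist dose, then titrate the agonist to below its EC50 with and without 10 µM antagonist. Include vehicle and antagonist-only wells, and compute retention as (combination − antagonist alone) / (agonist alone − vehicle).

Finally, have the software label weakly blocked hits as unresolved. Test those in AHR-deficient and matched wild-type cells, and confirm with ARNT-deficient cells or competitive binding. Assign receptor dependence from those results.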